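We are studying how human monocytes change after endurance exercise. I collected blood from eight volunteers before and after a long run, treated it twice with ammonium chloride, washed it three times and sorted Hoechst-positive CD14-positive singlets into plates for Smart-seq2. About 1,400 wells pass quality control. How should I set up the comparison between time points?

Measure haemoglobin transcripts first. Red cells that survive lysis can accompany a monocyte through a DNA gate, and their RNA consumes reads. In mouse blood, roughly two-fifths of passing wells can be affected, some heavily, but evidence is limited, so establish your own rate.

For each well, average log(CPM + 1) across HBA1, HBA2 and HBB, where CPM means normalised counts per million. Split the score histogram at its valleys, or leave it continuous if there are none. Keep identifiable monocytes with adequate non-globin depth, and model this variable alongside time point, accounting for volunteer.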